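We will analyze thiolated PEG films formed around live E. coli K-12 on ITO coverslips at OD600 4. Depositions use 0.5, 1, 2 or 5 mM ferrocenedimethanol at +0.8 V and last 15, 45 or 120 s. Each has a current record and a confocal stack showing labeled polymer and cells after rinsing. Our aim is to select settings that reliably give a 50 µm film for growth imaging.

A pooled fit of thickness against charge would wrongly imply that longer runs compensate for dilute mediator. Below about 2 mM, charge can accumulate with little gel, probably because cells divert the oxidant.

We will therefore plot thickness and cell count against Q = ∫I dt separately by concentration, comparing equal charges alongside mean current density, Q/(area × time). Concentrations whose thickness stays flat will be rejected. We will fit duration only safely above that range, provisionally at 5 mM. Because the threshold rests on one formulation, our own curves will locate it.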